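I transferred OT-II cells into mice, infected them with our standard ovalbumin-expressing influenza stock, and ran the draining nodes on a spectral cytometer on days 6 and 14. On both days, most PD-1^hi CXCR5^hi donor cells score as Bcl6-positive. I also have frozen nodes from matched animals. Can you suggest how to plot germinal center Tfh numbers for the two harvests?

First replace percent positive with Bcl6 mean fluorescence intensity. Before germinal centers form, PD-1^hi CXCR5^hi cells carry roughly the Bcl6 of intermediate PD-1+ CXCR5+ cells. The same gate becomes far brighter once germinal centers mature, which a positivity cutoff conceals.

Using identical gates, compare high and intermediate donor cells with naive host cells, and stain your sections for GL7+ IgD-negative areas. Plot cells as GC-Tfh only where those areas exist and Bcl6 clearly exceeds the intermediate level. Day 6 will probably fail both tests, but reports vary, so check each harvest.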